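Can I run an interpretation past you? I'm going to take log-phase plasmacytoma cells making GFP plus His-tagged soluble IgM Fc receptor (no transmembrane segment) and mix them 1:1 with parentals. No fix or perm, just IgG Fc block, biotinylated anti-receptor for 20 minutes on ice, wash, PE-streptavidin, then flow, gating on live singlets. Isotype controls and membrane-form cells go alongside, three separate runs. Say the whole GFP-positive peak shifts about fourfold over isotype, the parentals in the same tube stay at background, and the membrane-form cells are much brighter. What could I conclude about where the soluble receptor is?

Antibody and PE-streptavidin can't cross an intact plasma membrane, and on ice there is very little endocytosis. Staining of live, unpermeabilised cells therefore reports what is accessible from outside, and receptor still in the ER or Golgi is invisible. Your Fc block and isotype cover general antibody sticking, while the parentals provide a negative population that sees exactly the same reagents.

I did wonder about receptor-containing apoptotic bodies clinging to healthy cells. To explain your result, they would have to coat nearly every producer fairly evenly while sparing the parentals in the same tube. Log-phase cultures contain few dying cells, and attached fragments would tend to give a ragged bright tail or a subpopulation. A shift of the entire live singlet peak doesn't fit that, so I'd set it aside.

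You could conclude that some of the soluble receptor is attached to the outer surface of the cells that make it, despite having no transmembrane segment. The fourfold shift indicates a modest surface pool, well below that of the membrane form, and is entirely compatible with most of the protein being secreted or held inside. The negative parentals indicate that it doesn't appreciably transfer to neighbours during the mixing and staining. Peripheral association with another membrane component is the natural explanation, although this experiment doesn't identify what holds it there.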